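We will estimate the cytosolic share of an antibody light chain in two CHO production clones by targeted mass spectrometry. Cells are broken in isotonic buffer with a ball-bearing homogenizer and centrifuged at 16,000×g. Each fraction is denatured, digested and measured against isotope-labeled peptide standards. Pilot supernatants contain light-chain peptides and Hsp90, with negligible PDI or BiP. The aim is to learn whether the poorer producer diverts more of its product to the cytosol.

Pilot values will be treated as upper bounds on the free light chain recovered. Transport vesicles and small membrane fragments escape a 16,000×g spin, and denaturation merges their contents with the cytosol. Low PDI and BiP cannot rule out carriers that largely exclude these ER residents.

Fresh supernatants will therefore undergo 30 minutes at 100,000×g and 4°C before denaturation. We will add ERGIC-53 peptides to the assay and require the final supernatant to retain Hsp90 while lacking ERGIC-53, PDI and BiP.

Native aliquots of both supernatants will be immunodepleted without detergent, with an irrelevant antibody in parallel and purified light chain to verify capture. Free chains should be removed and enclosed chains should remain.

The endpoint, corrected for cell equivalents, is final supernatant / (final supernatant + low-speed pellet + high-speed pellet). It excludes aggregated and surface-bound cytosolic protein. The vesicle contribution will be measured separately for each clone, since secretion differs and no established correction exists. Any claim of retrotranslocation will also require evidence of signal peptide removal.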